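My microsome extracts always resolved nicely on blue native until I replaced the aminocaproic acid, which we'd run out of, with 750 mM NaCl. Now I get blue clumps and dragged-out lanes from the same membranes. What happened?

The NaCl is almost certainly the cause. Aminocaproic acid is a zwitterion with essentially no net charge at pH 7, so even at 750 mM it helps solubilisation while adding very little ionic strength. The same concentration of NaCl is about fifteen times what blue native comfortably tolerates. That much salt makes Coomassie and dye-coated proteins aggregate, giving the blue clumps, and its conductivity ruins stacking, dragging out the lanes.

You don't need to wait for more aminocaproic acid. Solubilise fresh membranes in 50 mM NaCl, 50 mM imidazole-HCl or Bis-Tris-HCl at pH 7.0, 10% glycerol and protease inhibitors, keeping your usual detergent to protein ratio. Leave on ice for 15 to 30 minutes and clear at 100,000 g for 15 minutes. Add G-250 just before loading, at about one part dye to eight parts detergent by weight. If NaCl also went into the gel buffer or dye stock, remake those without it. If the membranes themselves are stored in high salt, dilute, pellet and resuspend them in the new buffer first.

Extracts that have not yet had dye added may be recoverable. Pass them through a spin desalting column equilibrated in the low salt buffer, with detergent above its critical micelle concentration, such as 0.03% DDM or 0.1% digitonin, then clear them again. Dilution only helps if you can afford a fifteenfold drop in concentration. I would discard anything that has already clumped. High salt can also strip peripheral subunits, so use fresh extracts for conclusions about complex size or composition.

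To confirm it, run a low salt extract and a salty one on the same gel, with a couple of empty lanes between them because salt distorts its neighbours. The low salt lane should be sharp again. If its yield is lower than you are used to, try 1.5 to 2 times the detergent, or return to 750 mM aminocaproic acid when it arrives.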